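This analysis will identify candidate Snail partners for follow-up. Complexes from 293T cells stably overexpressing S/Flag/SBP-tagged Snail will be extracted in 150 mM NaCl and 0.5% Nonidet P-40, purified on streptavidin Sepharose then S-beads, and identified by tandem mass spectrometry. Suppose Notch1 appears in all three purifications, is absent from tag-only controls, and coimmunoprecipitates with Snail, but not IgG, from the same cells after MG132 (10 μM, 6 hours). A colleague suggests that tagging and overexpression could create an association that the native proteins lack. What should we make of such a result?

Let's imagine that follow-up fails and ask what our controls could have missed. Tag-only purifications cover binding to the tag and beads, and IgG covers nonspecific precipitation. Neither tests Snail abundance, and our coimmunoprecipitation uses the same overexpressing cells, with MG132 raising Snail further. So our colleague has identified something we haven't tested.

How much would it take to mislead us? Excess or tagged Snail would have to create the binding, rather than simply make a scarce complex detectable. That can happen, but we have little particular reason to expect it. Notch1 isn't a typical abundant contaminant, and it survives two affinity steps at physiological salt in all three purifications. Those purifications don't use MG132, so the drug cannot be the sole cause. The cleaved Notch1 intracellular domain also enters the nucleus, where it could meet Snail.

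We should therefore take Notch1 forward as a well-supported candidate, which is all this screen set out to deliver. We haven't yet shown native or direct binding. We can check whether the peptides map to the intracellular domain, then try reciprocal coimmunoprecipitation of the endogenous proteins in cells expressing both, with and without MG132 and with a knockdown control.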